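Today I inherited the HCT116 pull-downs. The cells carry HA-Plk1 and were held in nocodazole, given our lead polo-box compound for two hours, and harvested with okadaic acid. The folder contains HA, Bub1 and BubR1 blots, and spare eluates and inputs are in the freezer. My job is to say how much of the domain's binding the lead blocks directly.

I cannot trust those partners alone. Both can drop by roughly half without competition, despite the additives, probably because Plk1 inhibition reduces Cdk1 priming.

I will reblot for self-primed phospho-PBIP1, subtract background, divide by HA and calculate 1 − treated/vehicle. If its shifted band weakens in the input, I need a gentler treatment. I also need a validated compound-resistant bait that still binds phosphopeptide, because anything it loses reflects indirect or off-target action. Published experience is mixed, so I will check whether our BubR1 falls on that bait.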